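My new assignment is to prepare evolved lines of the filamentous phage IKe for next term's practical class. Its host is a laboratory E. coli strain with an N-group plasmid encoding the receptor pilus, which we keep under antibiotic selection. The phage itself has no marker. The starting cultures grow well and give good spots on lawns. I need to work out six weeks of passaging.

Most people would simply dilute the infected cultures daily. However, unselected M13 can vanish that way despite receptor selection and vigorous growth, probably because some daughters inherit no phage. I cannot assume IKe behaves identically, so I will pilot daily additions of 0%, 1%, 10% and 50% uninfected ancestor, freshly grown from frozen stock. Each fraction is added cells divided by added plus transferred cells. Every fifth passage, I will spot filtrates on ancestral lawns and follow negatives with PCR. Then I will adopt the lowest fraction that retains phage, supplementing controls equally.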